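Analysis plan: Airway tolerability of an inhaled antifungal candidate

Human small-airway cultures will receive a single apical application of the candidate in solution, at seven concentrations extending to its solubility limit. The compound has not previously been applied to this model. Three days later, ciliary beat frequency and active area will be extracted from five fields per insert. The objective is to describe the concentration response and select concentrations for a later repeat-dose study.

Ciliary results will be interpreted only together with survival data from the same insert, since the upper concentrations may be lethal. A minimum active area will not be our sole acceptance criterion. Largely dead tissue can score high on area or frequency in bronchial MucilAir exposed to surfactants, though whether it does so with this drug and model is unknown.

Medium will be reserved for lactate dehydrogenase testing ahead of imaging. Afterward, each culture will be washed, tested for transepithelial resistance, assayed with resazurin and fixed for sectioning. Viability will be stated as percent of vehicle, and reduced resistance alone will not count as death.

Curve fitting will wait until both ciliary endpoints have been plotted against viability. An analyst will review the footage of any culture that meets the area criterion despite poor survival. Motion from debris, drift or free cells will be excluded, and attached beating cilia will be recorded as survivors in injured epithelium. Reduced area in viable cultures will be retained as ciliary impairment.

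Only concentrations that maintain both tissue health and ciliary activity will advance to repeat dosing.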